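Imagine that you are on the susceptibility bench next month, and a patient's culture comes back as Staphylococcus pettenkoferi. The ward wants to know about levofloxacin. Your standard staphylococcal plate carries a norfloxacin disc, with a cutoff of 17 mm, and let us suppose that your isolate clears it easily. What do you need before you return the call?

Get a levofloxacin minimum inhibitory concentration, and make that your default for this species whatever the disc shows. You see, resistant S. pettenkoferi can pass the norfloxacin screen with several millimeters to spare. Most passes are right, but the pass alone cannot tell you that this patient's is. Broth microdilution with levofloxacin catches what the disc misses, for the price of one more test. So set it up, wait for the number, and then ring the ward. Above 1 mg/L, say resistant. Above 0.001 up to 1 mg/L, say susceptible at increased exposure.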